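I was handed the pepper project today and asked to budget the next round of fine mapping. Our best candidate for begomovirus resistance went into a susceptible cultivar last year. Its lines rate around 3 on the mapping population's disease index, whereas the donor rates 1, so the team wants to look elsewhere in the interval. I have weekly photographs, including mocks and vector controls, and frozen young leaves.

Before costing anything, I need to know whether this candidate really failed. What earns a 3? The key says curling alone is enough. A green, curled plant with a tenth of the virus would therefore look like a failure, and I have no reason to expect one gene to supply all the donor's protection.

I'll have the photographs coded, then give yellowing and curling their own 1 to 5 scores each week, against each line's mocks. Those columns stay separate. Each gets a Mann–Whitney comparison with vector controls, with Holm correction. The frozen leaves go to qPCR, and control load over line load gives my fold reduction.

I can't assume yellowing will be the responsive trait, since evidence for such splits is narrow. I'll see what follows load and commit to it before repeating.

If independent lines again have less virus and one improved symptom, we have a resistance gene with incomplete protection, and the budget should support it. If nothing moves, I'll check the splice isoform and protein accumulation before paying for more mapping.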